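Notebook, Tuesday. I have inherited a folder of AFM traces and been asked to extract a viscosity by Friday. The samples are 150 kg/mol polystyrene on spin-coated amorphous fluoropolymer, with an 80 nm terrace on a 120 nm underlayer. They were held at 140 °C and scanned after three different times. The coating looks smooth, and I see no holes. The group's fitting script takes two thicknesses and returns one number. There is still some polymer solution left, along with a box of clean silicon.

If the script needs only thicknesses, it probably assumes the melt sticks to the wall. I am tempted to accept that, since levelling is so gentle, but reduced slip can still be large beside a film this thin.

I have N ≈ 1,440 monomers. With the paired constants a = 0.3 nm, Ne = 517 and n = 0.45, the ideal slip length is aN[1 + (N/Ne)²] ≈ 3,800 nm. The cap, set by monomer size times entanglement length, is aNe/n ≈ 345 nm. Adding reciprocals gives b ≈ 315 nm. So I am on the 300–350 nm plateau that starts around 100 kg/mol, far from the tens of nanometres of short chains.

My mid-step thickness is 160 nm, making 1 + 3b/h₀ about 7. The script would report a seventh of the real viscosity, and its fit could still look convincing.

Tomorrow I will anneal matching steps on silicon and fluoropolymer together. Silicon, with b = 0, gives me v, surface tension over viscosity. I will lock v, replace h³ in the solver with h³ + 3bh², and fit b alone. I also need the three old traces to collapse against x/t^(1/4).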